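A tool that acts on living cells can erase the difference it was brought in to measure, even when all groups receive it equally.

Heart cells grown from stem cells are often paced electrically so that they beat at one rate. Pacing can conceal genetic differences in the length of each electrical beat, probably because the stimulus arrives before the cells' starting voltages drift apart. Spontaneous beats can reveal what pacing hides.

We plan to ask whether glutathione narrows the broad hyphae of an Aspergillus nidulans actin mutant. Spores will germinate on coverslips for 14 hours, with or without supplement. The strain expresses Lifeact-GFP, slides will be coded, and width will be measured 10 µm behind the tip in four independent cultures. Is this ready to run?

Every hypha will be built with a probe attached to its growth machinery, so the probe could bring the two groups together before they are compared.

| Heart cells | Fungus |
|---|---|
| Pacing | Lifeact binding actin |
| Beat duration | Hyphal width |
| Hidden genetic difference | Hidden supplement effect |
| Spontaneous beats | Untagged hyphae |

Lifeact can partly repair mutant shape in fission yeast. If it does so here, which needs testing, an effective supplement could look useless. Pacing can be switched off, but this reporter is present throughout growth, so the control needs a separate strain.

The plan is therefore not ready. Add untagged mutant, plus tagged and untagged wild type, and measure calcofluor-stained widths with and without glutathione. If the tag changes the starting width or the response, trust the untagged strains. If they also fail to respond, delete a glutathione-degrading enzyme and compare treated with untreated double mutants. Rescue that emerges then would point to intact glutathione rather than nutrition.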